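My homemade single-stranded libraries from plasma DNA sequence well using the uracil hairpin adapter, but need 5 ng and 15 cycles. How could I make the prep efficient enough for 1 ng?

I would start by cutting losses before PCR, then tune the ligation. One nanogram is realistic, although it contains only about 300 haploid genomes, so every transfer matters.

Use low-bind tubes and buffer containing 0.05% Tween 20. For cleanups, use about 1.8x beads, allowing for ligation PEG, and add isopropanol if ultrashort fragments matter. Amplify the entire eluate.

If you add Thermolabile USER II straight to a heat-inactivated T4 ligase/PEG reaction, most hairpins may stay closed and amplify poorly. Try purifying first on a column that retains short single strands, digesting in fresh CutSmart, then cleaning again. At 1 ng the extra loss could offset the gain, so compare both routes on a split ligation.

Denature at 95 °C for three minutes, chill on ice and ligate promptly. Thermostable single-strand binding protein helps prevent reannealing. Include T4 PNK if your ligation needs 5′ phosphates, since plasma DNA has mixed ends. For T4 DNA ligase, aim for 18 to 20% PEG 8000, mix thoroughly and compare one hour with overnight. Try your current adapter concentration alongside threefold and tenfold dilutions, because dimers compete more at low input.

Test with 1 ng aliquots of one plasma DNA pool, plus a blank, and compare by qPCR and fragment size. Expect 17 or 18 cycles at your present efficiency, with each doubling in recovery saving one. Remove dimers after PCR, and judge the winner by unique reads at equal depth, ideally with UMIs.

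If recovery remains poor, try SRSLY for a quick commercial workflow, or ssDNA2.0 when very short, damaged fragments matter most.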